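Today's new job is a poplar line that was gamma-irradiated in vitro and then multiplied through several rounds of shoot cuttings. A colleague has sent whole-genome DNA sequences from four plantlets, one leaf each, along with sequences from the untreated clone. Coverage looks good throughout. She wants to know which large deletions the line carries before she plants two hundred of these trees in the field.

Ordinarily I would intersect the four deletion lists, but one plantlet from an intact cell lineage would then erase a deletion carried by most of her trees. Merging reads would dilute it too. I will instead plot each plantlet's normalized depth against the parent's, looking for consecutive low windows with matching allele imbalance. Shallow dips stay on my list because leaves can be chimeric, and so do regions seen only once. Then I will genotype dozens of plants, sampling roots, stems and leaves, to learn how widespread each deletion is. I will save the intersection for point markers.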